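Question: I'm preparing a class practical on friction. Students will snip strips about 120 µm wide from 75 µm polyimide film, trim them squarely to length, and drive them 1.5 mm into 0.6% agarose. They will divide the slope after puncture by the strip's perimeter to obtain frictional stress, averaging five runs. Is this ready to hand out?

Best answer: The calculation credits every increase in load to one process. But an object making its own hole also works on whatever lies in front of it. If that resistance grows with travel, it gets counted as rubbing, however convincing the fitted line looks.

With thick, square-ended strips, your students could greatly overestimate frictional stress, and all agree closely on the wrong value.

Such ends can open cone-shaped cracks and squash the gel below, producing around 2 mN per millimetre. Thin, sharp tips that crack the gel straight can give almost no slope at all. Friction can also be large, with lubrication sometimes removing most of the peak force. Reports from different labs conflict, so find out which matters on your bench first.

Try your strips beside ones made from 25 µm film with 30° points. Film both with DiI at 2 mg/mL in ethanol, remembering that staining trails the crack by seconds. Keep recording as each strip comes out, because substantial withdrawal force points to friction or adhesion. In the handout, allow the slope calculation only for designs that show straight cracks, and have students compare the answer with their withdrawal readings.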